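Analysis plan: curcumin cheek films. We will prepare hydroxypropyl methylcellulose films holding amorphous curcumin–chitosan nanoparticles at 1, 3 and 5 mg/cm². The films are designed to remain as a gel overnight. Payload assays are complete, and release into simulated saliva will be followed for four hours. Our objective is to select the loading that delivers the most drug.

The primary outcome will be mass released per area, plotted alongside percentage release. Every loading will be measured directly. We will not treat the lowest loading's output as a minimum, because extra drug may precipitate inside a persistent gel and reduce the mass delivered. Evidence for this is narrow, so spent films will undergo assay and X-ray diffraction.

If mass declines with loading, we will recast in faster-disintegrating hydroxypropyl starch and retest. Plasticizer changes and additives that improve lightly loaded films will take lower priority, since neither is likely to restore delivery.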